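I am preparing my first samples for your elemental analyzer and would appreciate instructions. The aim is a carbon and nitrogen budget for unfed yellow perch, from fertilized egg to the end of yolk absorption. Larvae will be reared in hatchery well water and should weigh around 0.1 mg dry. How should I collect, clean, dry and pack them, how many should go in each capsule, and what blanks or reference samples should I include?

Aim for 0.5 to 1 mg dry mass per capsule, or five to ten larvae. At roughly 45% carbon and 10% nitrogen, that gives 50 to 100 µg N, enough for most analyzers. Run a few trial capsules first to confirm the range.

- Collect three to five pools per female at fertilization, hatching and every two or three days until yolk absorption. Record exact counts, since the budget is per individual.
- Once mouths open, check guts under a dissecting microscope at each sampling. Unfed larvae may swallow microbes or debris, adding carbon and nitrogen that would make losses look smaller. This may be negligible in well water, but filter it, keep containers clean and flag pools with foreign gut contents.
- Remove the jelly ribbon and chorion from embryos, analyzing these separately. If early eggs rupture, run them whole and subtract envelopes measured separately.
- Rinse for a few seconds in deionized water to remove well water carbonates, then wick dry. Skip acidification, which can remove nitrogen.
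- Place animals directly in preweighed 5 × 9 mm tin capsules, so leaking oil is retained. Freeze if there is a delay, and avoid preservatives.
- Dry at 60 °C to constant mass, about 48 hours, or freeze-dry. Cool in a desiccator and weigh to 1 µg.
- Fold into tight balls with clean forceps and store desiccated in a mapped 96-well plate.

Include three empty tins, three blanks of dried final rinse water, and acetanilide standards bracketing your samples. Run a check standard and a homogeneous fish tissue reference every ten to twelve capsules.

Take extra egg samples, because every loss is calculated from that baseline.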